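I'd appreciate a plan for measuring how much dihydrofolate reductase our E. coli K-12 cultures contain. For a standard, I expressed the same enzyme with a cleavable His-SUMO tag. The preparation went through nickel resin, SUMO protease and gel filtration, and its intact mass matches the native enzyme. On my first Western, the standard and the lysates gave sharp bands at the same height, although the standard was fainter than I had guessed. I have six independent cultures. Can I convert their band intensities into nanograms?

Yes, you can use an ordinary standard curve. I would hesitate if you were comparing a protein that still carried a tag with its native counterpart. Even a small extension can spread a band and reduce its measured signal, in which case you would run both materials with and without protease and rely on the cleaved samples. Your purification has already removed the tag, as the intact mass confirms, so another digest would add nothing.

1. Determine the standard's concentration independently, for example from its absorbance at 280 nm and its extinction coefficient.
2. Prepare a twofold dilution series that brackets the lysate signals. If the standard is too faint, load more of it or dilute the lysates.
3. Run the series beside all six lysates, including one extra lysate lane spiked with a known amount to check recovery.
4. Subtract background, fit signal against nanograms over the linear range, and interpolate each sample.
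5. Divide by the lysate protein loaded, and report nanograms of enzyme per microgram, with a confidence interval across cultures.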